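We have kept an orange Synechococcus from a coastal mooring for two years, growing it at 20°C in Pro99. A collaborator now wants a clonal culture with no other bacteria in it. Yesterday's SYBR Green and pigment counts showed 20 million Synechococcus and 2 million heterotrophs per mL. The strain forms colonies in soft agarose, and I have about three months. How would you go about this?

Most people would pick pour-plate colonies, but these often remain contaminated, probably because heterotrophs swim through the agar. Liquid dilution removes bacteria that lone cyanobacteria often need, and antioxidants only partly replace them. I would grow your cells on a membrane above living helpers.

Your heterotrophs are already under 10%, so you can skip preliminary passaging.

1. Grow Alteromonas or Henriciella to mid-exponential phase in marine broth.
2. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM and sodium bicarbonate to 6 mM. At 35°C, add 100,000 helpers/mL. Pour 15–20 mL per dish and cool for at least ten minutes.
3. Dilute your Synechococcus to 500, 250 and 125 cells/mL.
4. Place a 47 mm, 0.2 µm polyethersulfone filter on each plate immediately before spotting, since earlier placement slows drying. Apply twelve 10 µL spots.
5. Dry the spots completely in a laminar flow hood for 30–60 minutes. Take particular care here, because remaining liquid lets contaminants swim and multiply.
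6. Seal and incubate upright at 20°C under your usual light. Avoid heat from below, which causes condensation. Include separate undiluted spots and pour plates as controls. Expect dense growth within two weeks and single colonies in four to six. If only controls grow, change helpers.
7. Count the colonies. Full recovery at the lowest dilution gives an average of 1.25 per spot, with about 29% of spots empty. That supports single-cell origin, whereas far fewer colonies leave it uncertain.
8. Pick many separate colonies from the most dilute spots into 200 µL of medium each. Transfer 20 µL into 180 µL of marine broth, rejecting any that cloud within three days. Examine the rest for SYBR-stained cells without chlorophyll, repeat after scale-up, and replate contaminated clones.

Usually over half the colonies are clean, although some strains fail. The advantage over pour plating is unmeasured, so screen some control colonies too.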